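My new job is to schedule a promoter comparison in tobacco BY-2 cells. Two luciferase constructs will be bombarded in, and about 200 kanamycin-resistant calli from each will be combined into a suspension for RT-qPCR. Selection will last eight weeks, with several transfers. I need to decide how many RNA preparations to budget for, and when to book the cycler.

Leftover transient expression shouldn't matter after eight weeks of growth. But I'd be replicating a composite without knowing how much of it is switched on. When only a sliver is, background can swamp the contrast, and repeats just measure that background more precisely.

Resistant calli with silent luciferase could thus make my promoters look equal. Something like this can affect Chlamydomonas pools, probably through dilution, though the evidence is slight and labs differ. For tobacco, I have only grounds to check.

So a luciferase screen goes on the calendar first, covering about 160 random calli per construct against untransformed callus. If most glow for both constructs, I'll keep the pools, one per independent transformation. If few do, I'll expand the top five of each, retest them, and extract separately. I'll budget for those ten preparations plus the parent, book the cycler after the retest, and report the fraction glowing beside the comparison of top expressers.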